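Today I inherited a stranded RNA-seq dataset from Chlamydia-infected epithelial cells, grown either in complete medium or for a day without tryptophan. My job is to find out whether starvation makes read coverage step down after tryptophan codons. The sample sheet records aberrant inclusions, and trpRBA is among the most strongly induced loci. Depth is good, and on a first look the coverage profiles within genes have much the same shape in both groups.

A quick report that starvation leaves transcripts intact would confuse this particular treatment with starvation in general. Tryptophan-free medium can deliver persistence and roughly hundredfold trpRBA induction without the ytgCR drop that indolmycin or interferon-gamma brings. Sequencing cannot reveal a drop the culture never produced, however deep it goes.

So I will look at ytgCR first. For each replicate, I will divide mean coverage after its tryptophan run by mean coverage before it, then compare with complete medium. I will do likewise for ytgD over ytgA, remembering that ytgD starts out lower. Similarly spaced windows in tryptophan-free groEL_1 should expose general coverage bias.

If the positive controls are flat, I can say only that medium-only limitation gave no detectable polarity. I will request libraries from cultures given 120 µM indolmycin without tryptophan, plus vehicle, fed and titrated interferon-gamma arms. Since little evidence defines how harsh is harsh enough, we should verify the controls by qPCR before sequencing. Any new step could still reflect either termination or decay.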